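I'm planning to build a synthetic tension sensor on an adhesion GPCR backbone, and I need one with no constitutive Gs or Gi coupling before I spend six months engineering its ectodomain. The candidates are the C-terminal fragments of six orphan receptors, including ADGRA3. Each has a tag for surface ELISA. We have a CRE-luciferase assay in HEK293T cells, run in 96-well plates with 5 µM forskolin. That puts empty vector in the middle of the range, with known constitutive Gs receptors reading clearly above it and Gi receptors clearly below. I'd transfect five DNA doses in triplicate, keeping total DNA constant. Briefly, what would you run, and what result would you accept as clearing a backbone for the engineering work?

Your assay already moves in both directions with known receptors, so the forskolin concentration and dynamic range look suitable. Five doses at constant total DNA should reveal trends without confusing them with transfection load. The difficulty is that you will be choosing a backbone for a flat response, so what matters is how an active receptor could look flat.

Poor surface delivery is one way, and your ELISA covers that. Toxicity or promoter competition at high doses would more likely depress luciferase and wrongly reject a candidate than clear one. Signalling through other pathways to CRE could likewise cost you a candidate, but it does not justify a full G protein panel when your requirement concerns Gs and Gi.

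The more serious possibility is that a fragment couples to both. Gs raises cyclase activity and Gi lowers it, while the reporter shows only the balance. Titration need not separate them, because both inputs grow with receptor abundance. A dual-coupled receptor could therefore sit near empty vector at every dose, and your single-pathway controls would still look perfect. I would not assume that ADGRA3 or any of the other five is exempt.

Pertussis toxin resolves this within your existing assay. By uncoupling Gi, it should turn a concealed balance into a dose-dependent rise, whereas a silent fragment should remain flat. The toxin can shift the baseline itself, so each condition needs comparing with its own empty vector wells.

I would run your planned titration in 5 µM forskolin with and without overnight pertussis toxin at 100 ng/mL, on three separate days. Clear a backbone only if it shows no dose trend in either condition and stays, uncertainty included, within a preset margin of matched empty vector, say 20%. The two checks are that its surface ELISA signal rises to the level your sensor will need, and that the toxin abolishes suppression by your known Gi receptor. I would be fairly confident committing six months on that result, understanding it as no detectable coupling at those expression levels in these cells.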